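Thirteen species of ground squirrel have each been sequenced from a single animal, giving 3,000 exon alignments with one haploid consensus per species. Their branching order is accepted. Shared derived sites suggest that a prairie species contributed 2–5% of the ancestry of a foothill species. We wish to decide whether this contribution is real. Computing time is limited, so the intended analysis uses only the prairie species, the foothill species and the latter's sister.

At each locus, the recipient's lineage traces back through the donor with probability φ and otherwise follows the species tree. When φ is a few percent, the evidence is a small surplus of unusual genealogies over those that incomplete lineage sorting already produces.

That background depends on divergence times, population sizes (θ) and other gene flow. Single sequences constrain some θ values poorly, and consensus sequences may mix alleles. Changing the species or modelled events can therefore plausibly shift the background by as much as the signal. The cause remains unproven, but decisive bpp verdicts can indeed reverse.

Now consider the test. Absence of introgression corresponds approximately to φ < ε for small ε. The Bayes factor for introgression is approximately the factor by which the data shrink that region's probability:

B ≈ Prior(φ<ε) / Posterior(φ<ε).

A uniform prior makes the numerator ε. At ε = 0.01, B > 100 thus requires less than 0.0001 of the posterior below 0.01. The denominator is conditional on the species and model chosen, so even an enormous B says nothing about other choices. We must vary them directly.

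1. Start thirteen-species runs first on the fixed tree, using random halves of the loci for economy and replication. Time a pilot.
2. Identify major events elsewhere, including ancestral ones and those between sisters, which triplet summaries miss. Fit both directions with `thetamodel = linked-msci`. If a time sticks at a divergence, try the adjoining branch, then both placements.
3. Meanwhile, fit triplets with different third species, and sets of about five that include the major events' lineages.
4. Fit the intermediate and full sets with and without those events.
5. Compute B for each direction at ε = 0.01 and 0.001, reading B > 100 as support and B ≤ 0.01 as rejection.
6. Tabulate φ, intervals and B across all runs, and inspect donor and recipient θ intervals.

Introgression follows only if support persists, including with all thirteen species. Nothing above guarantees that the full model is right, so conflict leaves the question unresolved. Phased sequences from more animals, especially foothill ones, are a reasonable but untested remedy.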